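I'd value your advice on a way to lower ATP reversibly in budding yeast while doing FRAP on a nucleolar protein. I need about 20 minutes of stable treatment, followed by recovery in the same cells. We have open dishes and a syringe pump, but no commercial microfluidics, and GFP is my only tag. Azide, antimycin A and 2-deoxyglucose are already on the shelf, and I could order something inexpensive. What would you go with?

I'd use 20 mM 2-deoxyglucose plus 10 µM antimycin A in glucose-free medium, then recover with 2% glucose. Antimycin washes out poorly, but fermentation restores ATP without respiration.

1. Stick log-phase cells to a glass-bottomed dish coated with 1 to 2 mg/ml concanavalin A.
2. Buffer all media to about pH 7 with 50 mM HEPES and match the solvent. This limits acidification, which dims GFP and can itself slow proteins.
3. Take baseline FRAP in glucose, then exchange the medium five times by pipette, since residual glucose undermines depletion. The pump is optional and needs a suction outlet.
4. Allow about 10 minutes, then start your 20 minute window. In a pilot, check that early and late FRAP curves agree, and confirm depletion with a luciferase ATP assay.
5. Wash into glucose medium and measure at about 10, 30 and 60 minutes. Resumed budding is good evidence of recovery.

Run a mock-exchanged dish with the same bleaches, because repeated FRAP depletes the small nuclear pool. Normalise to total nuclear fluorescence.

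If recovery is poor, omit the deoxyglucose, whose phosphate lingers in cells. Glucose withdrawal plus antimycin is often enough. If you need respiration back too, replace antimycin with 10 mM azide, which washes out better but is more sensitive to medium pH.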